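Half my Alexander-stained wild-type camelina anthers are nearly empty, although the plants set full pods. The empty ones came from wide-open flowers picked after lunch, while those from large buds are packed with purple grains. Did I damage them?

Almost certainly not. Those anthers had already shed their pollen. Camelina anthers split around the time the flower opens, so by the afternoon a wide-open flower has little left to stain, and the remaining loose grains wash out in fixative or stain. Packed purple anthers in the buds and full pods both say your plants are fertile.

For the next batch, I'd do this:

1. Pick the largest closed buds in the morning, ideally with yellow petal just showing at the tip. Check one under the dissecting microscope to see that the anthers are plump and unsplit.
2. Fix them for at least two hours in Carnoy's fixative (ethanol, chloroform and acetic acid at 6:3:1) in the fume hood, nicking the sepals to let it in. Fresh anthers are fine for a quick look, but fixing clears the tissue and lets you store the buds.
3. Blot each bud and dissect the anthers into a drop of stain, holding them by the filament so that you don't puncture them.
4. Stain as before, since that is working. Lower the coverslip gently for pictures of whole anthers, or squash lightly to release the grains for counting.
5. If you need numbers, score a few hundred grains per plant from three to five plants, counting round purple grains as normal and shrunken green ones as aborted. A few percent aborted is unremarkable.

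You can confirm the explanation on your existing slides. Spent anthers have split walls and a few normal purple grains clinging inside, whereas pollen abortion leaves collapsed green shells and would show in the large buds too. Leave the open flowers out of any counts, and use the same bud stage for every line you compare.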